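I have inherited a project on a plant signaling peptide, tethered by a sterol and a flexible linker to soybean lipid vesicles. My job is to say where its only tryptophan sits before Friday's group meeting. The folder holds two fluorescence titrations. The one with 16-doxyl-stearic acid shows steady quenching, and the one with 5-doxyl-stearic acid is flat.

My first impulse is to write "deep," but then 5-doxyl should have done something too. The 16-doxyl group is mobile and probably snorkels to the interface, where it could quench a tryptophan sitting in water. That doesn't fully explain the flat curve, so I'll check that both probes entered the membranes. Either way, these files give me no depth.

What I need most is water exposure. I'll excite at 290 nm, add acrylamide with and without vesicles, and plot unquenched over quenched intensity against acrylamide concentration. The slope is Ksv. Keeping roughly 60% or more of the buffer value would favor the surface. An untagged peptide goes alongside, because Ksv can fall somewhat without any binding.

I also need spectra. A peak staying near 350 nm suggests water, whereas bluer, brighter emission suggests burial.

Could the peptide simply be floating free? That would look exposed too, so I'll titrate it into di-8-ANEPPS-labeled vesicles and look for a saturating change in the dye's excitation ratio.

Until then, my slide says, "Surface location is a working model, and depth was not determined."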